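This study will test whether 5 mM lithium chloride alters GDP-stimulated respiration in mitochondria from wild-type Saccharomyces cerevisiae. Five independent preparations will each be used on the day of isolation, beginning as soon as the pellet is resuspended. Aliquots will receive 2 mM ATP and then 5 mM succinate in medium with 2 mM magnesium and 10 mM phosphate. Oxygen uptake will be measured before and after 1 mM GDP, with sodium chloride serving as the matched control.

Reserve each preparation's first GDP trace as an untreated measurement, and keep it out of both group means. Stimulation can be around 2.3-fold in that trace before settling near 1.25-fold for several hours. Whichever salt went first would inherit an increment about five times the usual size, and no ordering within a preparation could offset it.

Define the outcome as respiration after GDP minus the same aliquot's baseline, and note the time since isolation. Begin sodium controls 15–30 minutes after the reserved trace, continuing until two successive outcomes differ by no more than routine repeatability. Next, run the salts in balanced blocks, such as sodium, lithium, lithium, sodium. Expect increments of only about 50 nmol O/min/mg, and choose the number of blocks from their scatter. Close with a further control to establish that the response stayed level.

Calculate one lithium-minus-sodium difference per preparation from these blocks, and report the mean difference with its confidence interval. Because the settling has been described for just one strain in one laboratory, a timed delay will not replace the control checks.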